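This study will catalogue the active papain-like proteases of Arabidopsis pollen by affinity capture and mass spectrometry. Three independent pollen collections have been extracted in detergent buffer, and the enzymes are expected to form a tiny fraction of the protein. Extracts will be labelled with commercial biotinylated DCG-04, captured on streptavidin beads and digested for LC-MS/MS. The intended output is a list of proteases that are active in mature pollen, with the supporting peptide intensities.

A list made with probe taken directly from stock could include many bystander proteins and omit the rarest proteases. Like its Cy5 counterpart, standard biotinylated DCG-04 carries an ethyl ester beside the epoxide. Extracts may remove this ester poorly, and it can label proteins nonspecifically. Competition flags those proteins but does not keep them off the beads. We will therefore hydrolyse the probe to its free acid before labelling.

1. Immediately before each experiment, we will combine one volume of 1 mM probe in DMSO, eight volumes of water and one volume of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. Treatment will last one hour at room temperature, since longer exposure can damage the epoxide.
2. Extracts will be adjusted to 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Half of each will receive 10 µM E-64 for 30 minutes, and half will receive solvent.
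3. Probe will be added to 1 µM for one hour. The buffer will absorb the 0.1 mM NaOH carried over.
4. A pilot streptavidin blot will compare acid and ester at equal protein loads, each with and without E-64. This is necessary because the advantage rests on qualitative evidence from outside plants, and some proteases may prefer the ester. We will proceed with the acid if competed bands remain and uncompeted bands weaken.
5. If competed bands are faint, a time course will identify the best ratio of signal to background. If they vanish after hydrolysis, we will check the probe by mass spectrometry for the expected loss of 28 Da.
6. We will remove unreacted probe, capture labelled proteins, wash the beads and digest the bound material. A sample without probe will reveal naturally biotinylated proteins and bead binders.
7. We will report a protease as active only when its recovery depends on probe and falls with E-64 consistently across the collections.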